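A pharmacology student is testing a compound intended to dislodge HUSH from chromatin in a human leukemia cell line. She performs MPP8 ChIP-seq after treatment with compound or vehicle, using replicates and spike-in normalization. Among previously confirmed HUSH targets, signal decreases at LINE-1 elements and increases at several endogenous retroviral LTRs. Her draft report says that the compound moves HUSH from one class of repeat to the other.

**Question 1. Do her data establish that HUSH moves?**

No, they establish only that MPP8 binding changes. MPP8 also associates with KRAB zinc finger–TRIM28 complexes, which often bind LTRs. Even at a confirmed target, a gain in this independent binding can outweigh the departure of HUSH.

**Question 2. What should she measure and calculate?**

She should profile the defining subunit, TASOR, preferably endogenously tagged, beside MPP8 under both treatments, and map TRIM28. She should separate vehicle peaks carrying both subunits from those carrying only MPP8, then split each group by TRIM28 occupancy, repeat family and H3K9me3. For each subunit and group, she calculates log2(compound/vehicle) from normalized signal.

**Question 3. Which outcomes would settle the matter?**

If TASOR rises at the LTRs, HUSH has accumulated there. If TASOR falls while MPP8 rises, HUSH has been lost and independent MPP8 binding has increased. Gains at TRIM28-bound sites that never had TASOR would reinforce the second interpretation. Evidence for this discrepancy comes from mouse embryonic stem cells, so these measurements are also her test of whether it occurs in leukemia cells.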